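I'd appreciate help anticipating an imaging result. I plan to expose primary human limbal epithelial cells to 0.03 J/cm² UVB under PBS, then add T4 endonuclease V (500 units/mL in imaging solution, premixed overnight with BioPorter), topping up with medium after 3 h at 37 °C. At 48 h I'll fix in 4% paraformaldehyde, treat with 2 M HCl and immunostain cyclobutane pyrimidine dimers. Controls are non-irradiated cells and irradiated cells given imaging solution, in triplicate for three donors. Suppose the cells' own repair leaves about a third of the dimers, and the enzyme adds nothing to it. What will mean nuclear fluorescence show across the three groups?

If you ended up wrongly crediting the enzyme with repair, the step your controls would miss is BioPorter exposure, since only the enzyme group receives it. However, a delivery lipid cannot reverse dimers, and because it is added after UVB, it cannot shield the DNA. It would have to speed repair, dilute dimers through extra division, or selectively detach heavily damaged cells. Halving the signal would take roughly one extra population doubling or substantial selective loss, both unlikely from this treatment. A BioPorter-only group would mainly matter if a difference appeared.

The stain could also hide a difference or the remaining damage if antibody access were poor, but your HCl step denatures the DNA in all groups alike, and a third of the dimers from 30 mJ/cm² should remain detectable.

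You should therefore see background fluorescence in non-irradiated nuclei and clearly higher, approximately equal fluorescence in the two irradiated groups. After background subtraction, both would be roughly a third as bright as cells fixed immediately after UVB, assuming linear staining, although you would need that extra sample to see the fraction directly.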